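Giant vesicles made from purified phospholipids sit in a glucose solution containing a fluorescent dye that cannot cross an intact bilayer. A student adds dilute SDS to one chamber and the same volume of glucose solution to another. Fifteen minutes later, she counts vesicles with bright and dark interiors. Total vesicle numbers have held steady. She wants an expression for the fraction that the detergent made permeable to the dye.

A vesicle brightens when dye enters before its openings close. In living yeast, calcium-dependent repair appears to cut entry short, so counts run low unless calcium is chelated. These vesicles are pure lipid and have no repair machinery, so the direct count serves.

Let b be the bright fraction in the control, and p the fraction of the remainder that SDS makes permeable. The treated bright fraction is then t = b + (1 − b)p. Rearranging gives p = (t − b) / (1 − b), which describes permeability to this dye over fifteen minutes.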